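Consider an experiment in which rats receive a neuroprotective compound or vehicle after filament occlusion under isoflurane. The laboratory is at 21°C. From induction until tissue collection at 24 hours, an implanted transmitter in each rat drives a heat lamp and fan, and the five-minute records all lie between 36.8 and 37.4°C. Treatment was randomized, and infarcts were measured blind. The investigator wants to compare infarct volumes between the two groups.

Compare the volumes in the usual way, reporting the difference in means with its confidence interval. Temperature complicates such comparisons when rats leave the surgical pad for unwarmed cages near 21°C. Their thermoregulation is still impaired, so even controls can cool to around 34.5°C within an hour, which may protect the brain. Here, feedback control continued through recovery, and frequent readings show that every animal stayed near 37°C until collection. There is no hidden dip to allow for, and the result can be reported as a treatment comparison under measured normothermia.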